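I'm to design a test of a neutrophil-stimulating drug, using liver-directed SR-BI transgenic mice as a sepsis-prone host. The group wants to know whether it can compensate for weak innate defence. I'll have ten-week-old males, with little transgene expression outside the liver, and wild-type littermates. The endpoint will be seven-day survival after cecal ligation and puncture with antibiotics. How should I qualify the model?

I notice that this host's liver is built to pull more of a shared resource out of the blood. Any tissue living on that resource could be deprived without ever expressing the transgene, and a mouse with no reserves can look well until it needs them.

The resource is HDL cholesterol, and the dependent tissue is the adrenal cortex. These transgenics can have almost no adrenal lipid before surgery, probably because the liver intercepts it, and their septic corticosterone can fall roughly 40% short of wild-type. Some of their supposed immune weakness could therefore be hormonal. We might discard a good drug for failing to prevent deaths that neutrophils could never prevent.

I'll begin with Oil Red O on adrenal cryosections, five mice per group, at baseline and 24 hours, counterstaining so that I can outline a blank cortex. Next I'll compare septic corticosterone between genotypes, eight mice each.

Before calling this an immune model, I need survival with and without steroids in both genotypes, at about 17 mice per arm. I'll inject 1.6 mg/kg 6α-methylprednisolone and 40 µg/kg fludrocortisone acetate subcutaneously immediately after surgery, then half doses daily for four days. Because treatment could erase the difference by hurting wild-type mice, I'll measure each genotype's benefit against its own vehicle group.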